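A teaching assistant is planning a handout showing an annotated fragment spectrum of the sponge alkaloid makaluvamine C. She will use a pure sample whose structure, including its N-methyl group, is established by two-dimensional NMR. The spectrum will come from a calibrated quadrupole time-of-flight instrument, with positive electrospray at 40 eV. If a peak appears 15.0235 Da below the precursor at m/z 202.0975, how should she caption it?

**1. What is the customary reading, and when does it fail?**

Such peaks are customarily attributed to an N-methyl group. That fails as proof of structure, because under these conditions makaluvamine I sheds •CH₃ and CH₄ without possessing any methyl.

**2. Does that difficulty touch her handout?**

No. It arises when the loss is used to establish methylation. Her evidence is NMR, which holds however the ion breaks apart.

**3. What should she write?**

She needs no further experiment and should write, "Loss of •CH₃, consistent with the N-methyl group established by NMR."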